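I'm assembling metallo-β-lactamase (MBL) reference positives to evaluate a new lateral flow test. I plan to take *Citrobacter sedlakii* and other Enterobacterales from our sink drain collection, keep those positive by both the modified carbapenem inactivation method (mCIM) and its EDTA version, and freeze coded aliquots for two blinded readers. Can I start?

Look at how your positives earn their label: many live cells destroy a substrate, then stop when treated. Even a poor enzyme can manage the first at high density, and merely sickening the cells can produce the second.

*C. sedlakii* with just its chromosomal serine enzyme SED-1 can meet your criteria, possibly because EDTA with meropenem suppresses it. Your device would then be penalised for a correct negative.

Before coding, add carbapenem MICs, carbapenemase PCR, and an mCIM comparing imipenem with imipenem-relebactam, using known serine and MBL producers as controls. If relebactam brings the zone back, that points to a serine enzyme. Don't discard candidates merely for low MICs, negative PCR or ceftazidime-avibactam susceptibility. Real MBL producers can show all three, and dropping them could flatter the device. Finish the inhibitor tests, and sequence any doubtful isolate before labelling it either way.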